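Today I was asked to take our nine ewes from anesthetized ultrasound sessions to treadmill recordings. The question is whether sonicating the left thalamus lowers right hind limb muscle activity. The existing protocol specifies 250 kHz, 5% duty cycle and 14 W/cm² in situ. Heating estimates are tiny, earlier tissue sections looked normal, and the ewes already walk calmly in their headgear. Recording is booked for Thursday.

Before Thursday, each ewe needs her own intensity. Despite the training and the normal sections, most may toss their heads or jump at 14 W/cm² once awake. I will give each a ten-second test, reducing the intensity and repeating whenever she reacts, until she stays settled. I expect to land near 5 W/cm², though that is a loosely established figure and some may need much less. Suppression should still be detectable there. I will verify it by looking for a small, reversible right-leg decrease that off-target sonication at the same intensity does not produce.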